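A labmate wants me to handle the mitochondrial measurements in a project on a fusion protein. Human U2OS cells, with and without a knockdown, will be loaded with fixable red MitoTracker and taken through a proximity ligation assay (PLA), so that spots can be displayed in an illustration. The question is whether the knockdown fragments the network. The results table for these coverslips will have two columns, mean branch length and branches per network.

Seeing MitoTracker and PLA in one protocol makes me pause. Experience in HCT116 cells is that loaded samples show fewer spots, so I would be wary of counting spots here too. For that purpose I would set aside dye-free coverslips and count whole-cell projections.

What actually enters the table, however? Branch length and branch number both come from the red channel. Neither calculation uses a PLA spot, so losing some spots could not shift either result. The illustration only has to show where some of them lie, and stained cells can serve for that.

I will therefore load both groups alike, fix and process them together, and acquire stacks with matching settings. As with any shape measurement using this dye, I will confirm that the networks are labelled well enough to trace in both groups, since uptake depends on membrane potential. Then I will segment and skeletonize them by the same rules and take the illustration from a single plane. The protocol can stay as written, with no extra unstained counting set.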